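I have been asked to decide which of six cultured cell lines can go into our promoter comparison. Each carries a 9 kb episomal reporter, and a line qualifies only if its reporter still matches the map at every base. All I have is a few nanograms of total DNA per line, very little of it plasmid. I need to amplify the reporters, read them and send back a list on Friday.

Reads like these come from PCR products, whose ends are copied from oligos. Back-to-back primers would therefore hide about 50 bases, and I might pass an altered reporter. I will instead face two nonoverlapping primers inward, with 5′ ends about 130 bp apart, and use PrimeSTAR GXL. The short product will not swamp the reaction. I should also get the entire circle plus 130 bp, containing an internal copy of each primer site. I will gel-purify and sequence that band, trim terminal primers, and judge each site from reads extending past its primer's 5′ end.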